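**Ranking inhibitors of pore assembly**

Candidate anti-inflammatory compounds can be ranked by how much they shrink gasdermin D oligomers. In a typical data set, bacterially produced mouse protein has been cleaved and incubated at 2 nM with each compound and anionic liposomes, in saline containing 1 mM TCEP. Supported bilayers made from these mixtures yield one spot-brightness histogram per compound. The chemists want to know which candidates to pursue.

A ranking requires a vehicle control that binds membranes well, and millimolar TCEP can itself suppress binding at nanomolar protein. Histograms conceal this because uninserted protein rinses away. Remove reductant from buffers and stocks, repeat the incubations, and compare spot density before oligomer size. Since experience differs among laboratories, verify the effect using vehicle with and without TCEP.

Before restoring reductant to keep cysteines available to the compounds, test whether they are free. Bacterial preparations can already carry S-acyl groups, which are detectable by blocking free thiols and capturing those that hydroxylamine exposes.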